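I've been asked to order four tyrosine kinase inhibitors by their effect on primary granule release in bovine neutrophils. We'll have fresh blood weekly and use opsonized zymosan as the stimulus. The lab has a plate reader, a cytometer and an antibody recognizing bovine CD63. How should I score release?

The antibody is tempting, but I'd be trusting a tag to be exclusive somewhere I haven't checked. Anything else that shares it would enter my total unnoticed. Primers supposedly specific to one diatom genus do this in Arctic water, picking up another genus and padding the species count.

My equivalent of the extra diatom would be other CD63-bearing vesicles. If they keep moving under a drug, I'll underrate it. They probably explain why mouse neutrophils can retain half their CD63 signal with myeloperoxidase release shut off, though only for some pathways. Kinase deletions can also depress resting CD63 in mouse cells. I can only suspect either effect in drug-treated cattle cells, so my design should test both.

I'll rank on released myeloperoxidase, using a bovine-compatible ELISA, and stain the pellets to see whether CD63 agrees. First I'll pilot the stimulus, since the rise may be small. Each drug and the vehicle will get their own resting wells, plus a viability stain to catch leakage. Then I'll compare baseline-subtracted release with vehicle over at least three independent experiments.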